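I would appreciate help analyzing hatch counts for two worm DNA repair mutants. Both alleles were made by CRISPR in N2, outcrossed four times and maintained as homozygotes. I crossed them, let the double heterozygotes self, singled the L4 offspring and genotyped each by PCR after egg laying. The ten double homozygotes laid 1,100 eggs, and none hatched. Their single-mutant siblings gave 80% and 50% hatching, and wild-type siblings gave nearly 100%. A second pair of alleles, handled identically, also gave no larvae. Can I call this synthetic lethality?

Yes, you can. A zero deserves extra suspicion when the mothers come from a balanced stock, because a parental balancer can affect apparent viability even after it has segregated away. That is the trouble with mus-81; him-6 and slx-1; him-6, which seem fully lethal via nT1 but keep a little under a fifth of their progeny via hT2. Your mothers came from ordinary heterozygotes and were identified by PCR. There is no balancer in their history, so you have nothing to rebuild.

Go ahead with the standard analysis. Divide hatched eggs by eggs laid for each mother, and plot those values by genotype. Independent effects predict 0.80 × 0.50 = 0.40, or about 440 larvae from your 1,100 eggs, and you saw none. The sibling controls share the same background, and the second allele pair makes an unrelated mutation an unlikely explanation.

Report the numbers of mothers and eggs, the cross and the alleles. Since the double homozygotes themselves reach adulthood, describe the result precisely as synthetic lethality among their progeny.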